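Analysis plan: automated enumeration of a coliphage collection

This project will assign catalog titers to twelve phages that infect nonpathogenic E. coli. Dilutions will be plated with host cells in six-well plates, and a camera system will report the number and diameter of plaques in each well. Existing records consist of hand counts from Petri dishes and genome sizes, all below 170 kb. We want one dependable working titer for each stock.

A plaque count depends on the gel as well as the stock. Conventional 0.5–0.75% overlays can depress titers severalfold, and software cannot count plaques that never become visible. We will not substitute agarose for its clarity, because at matched low concentrations it can cut diameters by half or more and reduce counts.

The default will be 0.3% bacteriological agar above a 1.5% base. Support for this default is limited and may not extend to thin layers in wells, so each phage will be checked.

A shared dilution series will be plated at 0.2%, 0.3% and 0.5% in duplicate wells, in three independent runs, with constant layer volume, host density and incubation. Titer will equal count ÷ (mL plated × dilution).

The primary analysis will plot log titer against concentration to locate where further softening yields no gain. Within that range, we will adopt and retain the softest gel that sets dependably and gives separate plaques. Titers will represent best observed recovery, and any still rising at 0.2% will be flagged as probable underestimates.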